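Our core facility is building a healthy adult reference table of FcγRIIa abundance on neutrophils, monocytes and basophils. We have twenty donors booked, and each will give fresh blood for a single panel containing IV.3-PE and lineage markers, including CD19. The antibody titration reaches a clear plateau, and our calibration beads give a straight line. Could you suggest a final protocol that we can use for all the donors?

Your basophil entry needs the most care. IV.3 at plateau concentrations also recognizes FcγRIIb, and basophils have around ten times more of that receptor than of FcγRIIa. Their count could be badly inflated despite perfect calibration, whereas neutrophils and monocytes should barely be affected. Neither ordinary Fc block nor background subtraction fixes this, so make an FcγRIIb block part of every measurement tube.

1. Hold washed leukocytes on ice in buffer with azide.
2. Add Human TruStain FcX, confirming beforehand that it leaves detection intact.
3. Incubate for about 15 minutes with unlabeled, aglycosylated anti-FcγRIIb 2B6 at 10 µg/mL.
4. Leave that in, stain with your panel for about 20 minutes, and wash cold.
5. Convert signals with a log-log fit to beads stained that day at the same IV.3 concentration. Subtract the converted fluorescence-minus-one background and tabulate antibody-binding sites.

Experience elsewhere is inconsistent, so verify this with a companion tube lacking 2B6. Blocking should take CD19 cells to about background without changing monocytes. Titrate 2B6 upward if CD19 cells remain stained.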